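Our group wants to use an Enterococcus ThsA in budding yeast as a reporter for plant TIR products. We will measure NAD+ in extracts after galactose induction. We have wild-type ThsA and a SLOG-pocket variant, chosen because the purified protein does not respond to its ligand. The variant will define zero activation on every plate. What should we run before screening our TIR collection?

Your zero rests on a pocket mutant characterised only outside cells. The SLOG domain may also hold the NADase off, and pocket substitutions can make Bacillus cereus ThsA autoactive in leaves. That evidence covers one enzyme in one plant, so your ortholog in yeast needs its own test.

Induce the variant and wild type without any TIR, alongside empty vector, catalytically dead ThsA and a constitutive NADase. Measure NAD+ per cell before growth diverges, and confirm similar protein levels. If the variant leaves less NAD+ than wild type, it is autoactive and would mask true hits. Adding a catalytic mutation should then restore NAD+.

Next, add an active producer or its catalytic-glutamate mutant, expressed weakly enough to leave NAD+ unchanged alone. Accept the variant as signal-blind only if basal activity is not raised and the producer has no further effect. Reduce induction if readings approach the detection limit.

For the screen, define zero activation with wild-type ThsA plus dead producer.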